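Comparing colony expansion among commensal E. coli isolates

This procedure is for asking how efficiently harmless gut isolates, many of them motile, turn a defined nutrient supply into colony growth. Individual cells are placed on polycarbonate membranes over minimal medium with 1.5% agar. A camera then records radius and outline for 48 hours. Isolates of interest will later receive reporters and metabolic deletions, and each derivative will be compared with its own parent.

1. Decide whether each motile isolate needs a ΔfliC parent before making any derivatives. Do not assume that stiff agar settles the matter. In at least one motile K-12 strain, single cells on filters over 1.5% agar give asymmetric colonies within a day, and deleting the flagellin gene gives highly symmetric ones. Irregular outlines can conceal differences in expansion. The benefit has not been established for commensals on polycarbonate, so use steps 2 to 5 to decide.

2. State whether flagella belong to the question. If their contribution to natural spreading is of interest, retain them and use a measure that tolerates uneven outlines, such as area. The deletion takes away both motility and a matrix component.

3. Seed isolated cells, so that merged colonies are not mistaken for asymmetric ones. Use an exponential M9 culture kept below OD600 0.6, filter a small aliquot at a dilution that gives separate colonies, and confirm separation under a microscope. The reference format is a 5 mm PVDF disc with 0.45 µm pores, at 37 °C, on 8 mL of M9 with 5 g/L glucose and 1.5% agar in a 35 mm dish. In that format, the K-12 deletion strain gives reproducible colonies for three days. Substitute your polycarbonate membrane so that the pilot matches the assay.

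4. Grow about 20 colonies per motile isolate, and compare roundness and size at 24 and 48 hours. Isolates that are round and consistent at both ages need no deletion, which saves construction work.

5. For an irregular isolate, grow a matched ΔfliC derivative side by side with it. Accept the derivative if it is rounder and less variable, since that shows the deletion helps in this background.

6. Keep the background constant within each comparison, so that flagellar differences cannot pass for metabolic ones. Wherever ΔfliC is accepted, freeze it as that isolate's control and build every reporter and mutant from it.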